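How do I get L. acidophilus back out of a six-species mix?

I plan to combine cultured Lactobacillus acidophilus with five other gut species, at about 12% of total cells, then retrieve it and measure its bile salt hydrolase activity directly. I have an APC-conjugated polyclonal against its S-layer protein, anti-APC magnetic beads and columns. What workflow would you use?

Add a warm trypsin-EDTA treatment before the column. Ordinary washing leaves other live species in the eluate despite a selective antibody, probably through adhesion to the target, and their hydrolase activity would count as your strain's.

Label, wash, bind the beads and wash again. Resuspend in 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C, then load. The cells stay fluorescent and capturable, and a defined mix should come out nearly pure. Check on a pure culture that your activity survives treatment, and verify the eluate by cytometry, plating and 16S sequencing.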